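Two tidy peaks appear in the room-temperature magnetic resonance spectrum of a calcium binder inside red cells. I read that a third calcium-carrying form, probably stuck to protein, melts into the baseline, so uptake comes out low.

Likewise, primers designed from a cattle mycoplasma's reference strain skip a divergent copy of a drug-target gene. Mutations there go unread while the familiar copy sequences beautifully. Both methods look healthy because they handle the expected form well.

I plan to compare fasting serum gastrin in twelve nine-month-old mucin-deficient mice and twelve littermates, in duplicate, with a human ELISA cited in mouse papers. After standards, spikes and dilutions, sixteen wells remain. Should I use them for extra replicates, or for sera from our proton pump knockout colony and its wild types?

My standards and spikes also represent one form while my samples contain another, and anything undetected will pass for absent. Human gastrin is my reference strain, and mouse gastrin could be my unread copy. I might call the mutants normal when their gastrin has doubled, and extra replicates would merely repeat the error.

A human kit published for mice can indeed miss established hypergastrinaemia, although the evidence concerns one kit, and sensitivity or serum background could be responsible instead of recognition. So the wells go to four knockouts, which make no acid and have high gastrin, and four matched controls. I'll keep the technical checks, but judge these sera first. Unless they separate by roughly the expected amount, I'll call the run uninformative and send unthawed aliquots for a mouse-validated radioimmunoassay.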